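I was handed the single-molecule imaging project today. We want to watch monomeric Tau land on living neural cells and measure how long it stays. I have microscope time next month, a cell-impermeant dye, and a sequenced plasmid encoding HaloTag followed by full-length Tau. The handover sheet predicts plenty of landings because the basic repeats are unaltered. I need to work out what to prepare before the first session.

I can only time molecules that bind, and I cannot predict binding from the repeats alone. APEX2 on Tau's N-terminus can wipe out cell attachment, apparently by shielding a membrane-binding stretch. HaloTag is slightly larger and occupies the same spot. I am extrapolating between tags, but an empty movie would leave me unable to distinguish a blocked probe from a cell without sites.

I will therefore build Tau with a C-terminal HaloTag as my intended probe, and also purify the inherited version and HaloTag alone. After dye labeling, I will measure fluorescence per mole for each.

Before diluting to single-molecule levels, I need a bulk comparison. I will apply matched concentrations bracketing 200 nM for 30 minutes at 4 °C in serum-free medium, rinse cold, and image. My measure is brightness-corrected surface signal minus that of HaloTag alone.

Whichever fusion gives a dose-dependent increase goes forward to tracking. If just one stays flat, I will suspect its tag placement. If both do, I will blot for binding of untagged Tau before blaming the cells.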